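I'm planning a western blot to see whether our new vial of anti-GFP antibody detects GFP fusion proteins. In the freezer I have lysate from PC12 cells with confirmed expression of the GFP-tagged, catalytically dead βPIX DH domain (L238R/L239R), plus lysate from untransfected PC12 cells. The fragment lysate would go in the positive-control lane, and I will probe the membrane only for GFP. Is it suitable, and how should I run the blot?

Yes, it is suitable. This construct needs care when it serves as an inert control or a dominant negative in a signalling experiment, because overexpressing it raises active Cdc42 in PC12 cells. Results on that differ between labs, so for such work you would check it against GFP alone in your own cultures. Your lane only has to contain the tagged protein, and any effect on Cdc42 is irrelevant to whether the antibody recognises GFP.

1. Work out the fusion's expected mass from the plasmid map. GFP contributes about 27 kDa, to which you add the fragment and any linker.
2. Thaw both lysates on ice and measure their protein concentrations.
3. Mix equal amounts of protein with reducing SDS sample buffer and heat them as you normally would.
4. Load the two samples beside a molecular weight ladder, and run a gel that resolves the expected size.
5. Transfer the proteins to a membrane. Confirm the transfer with a reversible total-protein stain, so that an empty lane cannot be mistaken for antibody failure.
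6. Block the membrane, then incubate it with the new antibody at the supplier's recommended dilution.
7. Wash, add a secondary antibody against the primary's host species, and wash again.
8. Image the membrane at an exposure that does not saturate the bands.
9. Look for a band of the predicted mass that is present in the fragment lane and absent from the untransfected lane. Bands common to both lanes are nonspecific. If the expected band is missing, check the secondary antibody and detection reagent before rejecting the vial.

If the right band appears only in the fragment lane, put the antibody into use and keep the remaining lysate as your positive control for future GFP blots.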